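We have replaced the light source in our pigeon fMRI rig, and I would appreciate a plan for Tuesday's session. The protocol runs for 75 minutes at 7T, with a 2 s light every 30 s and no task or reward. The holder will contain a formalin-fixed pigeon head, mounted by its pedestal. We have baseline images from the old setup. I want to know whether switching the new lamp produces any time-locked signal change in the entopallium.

Your unrewarded schedule is fine for this session. It causes trouble in a living, habituated pigeon, which is apt to sleep through such dull stimulation. There I would arrange approved water withdrawal the evening before and pair each light with a sip. A fixed head has neither attention to lose nor blood flow to change, so this is a routine equipment check.

Let the specimen reach bore temperature, and route the cables exactly as you would for a live bird. Keep your normal functional sequence and slice positions. Alternate runs with the lamp switching and runs with it unpowered, recording the same triggers in both.

Draw the entopallium anatomically, remove slow drift, and calculate 100 × (signal − baseline)/baseline, taking the 2 s before each trigger as baseline. Average within each condition, and inspect the background for stripes or spikes as well.

Any repeatable difference points to the hardware. Real responses are only around 1%, so even a few tenths of a percent would justify checking shielding, grounding and cable placement.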